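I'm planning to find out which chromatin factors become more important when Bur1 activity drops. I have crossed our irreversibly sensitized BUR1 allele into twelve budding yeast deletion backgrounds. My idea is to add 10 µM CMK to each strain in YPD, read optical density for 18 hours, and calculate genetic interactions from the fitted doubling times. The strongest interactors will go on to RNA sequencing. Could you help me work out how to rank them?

Your ranking depends on Bur1 staying inhibited, so base it on colonies grown on CMK agar. After one dose in liquid, substrate phosphorylation starts returning within about one cell cycle. An 18-hour curve would mostly describe recovering cells and could hide real interactions. Plates can block growth for days, probably because a few cells have a large drug supply with which to inactivate newly made kinase.

1. Cool molten YPD agar and add 10 mM CMK in DMSO at 1:1,000, giving 10 µM. Make control plates with 0.1% DMSO.
2. Begin with the sensitized strain and its parent. Equalize their densities and spot threefold dilutions on both media, continuing down to separate colonies.
3. Keep the plates at 30°C and photograph them daily for two to three days.
4. Record colony size and the last dilution that grows. Proceed if the parent is unaffected and the sensitized strain grows on DMSO but barely or not at all on CMK.
5. Titrate CMK downward in agar until the sensitized strain grows partially. Complete arrest leaves no room to see a deletion make things worse.
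6. At that dose, spot each double mutant beside its deletion-only counterpart, the sensitized strain and the parent. Judge each against its own DMSO growth, since the sensitizing mutations can weaken Bur1 without any drug. Rank highest the deletions that most increase the CMK response specifically in the sensitized background.

Before collecting RNA, give log-phase cultures 20 µM CMK and immunoblot Rpb1 linker phosphorylation before treatment, at 15 minutes and at intervals through 90 minutes. Harvest while that signal is low. For longer treatments, try redosing every 20–30 minutes, treat the parent identically, and confirm by blot. Results vary between labs, so let this time course establish whether and when your strains recover.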